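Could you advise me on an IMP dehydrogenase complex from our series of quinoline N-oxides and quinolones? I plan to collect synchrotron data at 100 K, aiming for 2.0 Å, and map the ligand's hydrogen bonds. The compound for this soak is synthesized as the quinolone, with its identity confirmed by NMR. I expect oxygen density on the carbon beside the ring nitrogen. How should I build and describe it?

Build the quinolone as supplied and refine it in the ordinary way. Extra work on connectivity is called for when a compound goes into the drop as a quinoline N-oxide, because its oxygen can appear on a ring carbon in the structure. Your material is made as the quinolone and verified by NMR, so oxygen on that carbon is exactly what you put in.

Calculate your normal difference map with the pocket free of waters, and use the ring's outline and substituents to seat it the right way round. Generate restraints for the quinolone, making sure that the carbonyl bond is about 1.24 Å. After refinement, look over the remaining difference density and ligand B-factors as you would for any inhibitor, and then measure the hydrogen bonds.

You have no reason to refine a competing N-oxide model, analyze crystals by HPLC or recollect at reduced dose. The oxygen's contacts belong to the compound you added and can inform your discussion of its binding. Deposit and describe the structure as the quinolone complex.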